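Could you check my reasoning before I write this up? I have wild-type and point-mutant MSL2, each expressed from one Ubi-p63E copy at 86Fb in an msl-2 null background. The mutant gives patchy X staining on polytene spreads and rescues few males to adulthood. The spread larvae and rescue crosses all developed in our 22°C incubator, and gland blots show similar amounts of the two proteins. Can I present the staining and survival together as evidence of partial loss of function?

Yes, you can. I would hesitate if the spreads came from 18°C and the survival counts from 25°C, because Ubi-p63E constructs can yield more protein in cooler larvae, leaving the assays at different doses. Your animals all grew at 22°C, so that concern does not apply.

Go ahead with the usual analysis. Score X staining blind across several larvae per genotype, express male survival relative to sisters in replicate crosses, and compare the mutant with the wild-type transgene in each assay. Show the blot alongside and report partial loss of function.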